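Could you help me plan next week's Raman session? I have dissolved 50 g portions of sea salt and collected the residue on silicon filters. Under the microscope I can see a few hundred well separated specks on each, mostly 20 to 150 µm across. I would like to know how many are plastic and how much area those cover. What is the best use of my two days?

Most people would map quickly and cluster the spectra, but faint signals, particularly from edges, go unassigned. That can cost roughly half the particles and even more of the area.

On day one, photograph the filters in darkfield, outline the specks by local thresholding and validate the outlines against hand-marked images. On day two, give each speck about 20 s near its centre and search a library. Count confirmed plastics and add up their photographed areas.

Not every lab sees the same shortfall, so also map one field and compare its totals.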